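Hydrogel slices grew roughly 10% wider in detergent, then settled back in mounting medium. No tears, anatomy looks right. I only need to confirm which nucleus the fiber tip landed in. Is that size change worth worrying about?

No, that's nothing to worry about. Hydrogel-embedded tissue normally swells in detergent and shrinks back in mounting medium, and 10% is modest. The fiber track moves with the surrounding tissue, so the tip stays in the same nucleus.

Go ahead and image, matching to the atlas by local landmarks such as ventricles and white matter tracts rather than by absolute distances. Check the neighboring slices too, since an angled track can appear to end early. If the tip sits near a border, DAPI or a fluorescent Nissl stain will help you call it.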